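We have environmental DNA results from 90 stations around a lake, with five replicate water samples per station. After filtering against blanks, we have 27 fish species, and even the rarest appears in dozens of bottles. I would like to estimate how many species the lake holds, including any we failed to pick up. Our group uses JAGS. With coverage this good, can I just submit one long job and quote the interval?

Please use several chains, because a single one could sit at 27 and look wonderfully precise.

Treat stations as sites and bottles as visits in a data-augmented occupancy model. Under the recommended Beta(0.001, 1) inclusion prior, JAGS has most trouble with richness when hardly anything has escaped detection. The indicators admitting undetected fish change very slowly, so R-hat can pass 1.5 and even reach infinity. Thin sampling usually avoids this, at the price of wide and often exaggerated totals.

Begin with a short fit. Simulate occupancy ψ and per-bottle detection p from the community distributions, and take the mean of [1 − ψ(1 − (1 − p)^5)]^90. I expect this missed fraction to be tiny.

If so, launch chains with the undetected species all switched off, half on and all on. Plot richness for each, and evaluate the hyperparameters independently. Should richness stay stuck, say so beside your estimate, since a bigger job may not free it.

Finally, none of these checks can exclude fish that your primers barely amplify.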